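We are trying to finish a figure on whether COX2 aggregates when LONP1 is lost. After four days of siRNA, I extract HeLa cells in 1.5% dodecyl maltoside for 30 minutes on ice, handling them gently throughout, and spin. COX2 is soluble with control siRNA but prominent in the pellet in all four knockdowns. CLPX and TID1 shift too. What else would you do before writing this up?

Your three proteins may be pelleting for different reasons. Membrane-embedded COX2 can sediment after mild extraction and still be largely freed by sonication, while aggregated matrix proteins stay insoluble. Gentle handling leaves those possibilities mixed together.

Make fresh lysates at 2 mg/mL, keep some input, and split them. Sonicate one half in the detergent before centrifuging, beginning with eight 5-second pulses on ice without foaming. Spin the pairs at 20,000 × g for 20 minutes at 4°C. After two PBS washes, mix the pellets hard for an hour in one lysate volume of buffered 8 M urea with 1% SDS. Load equal volumes, check recovery against input, and determine pellet/(pellet + supernatant).

Use a power that leaves CLPX and TID1 in the knockdown pellet with SOD2 and VDAC extracted. If excess COX2 remains there too, your aggregation claim is supported. If it moves to the supernatant, write "detergent-insoluble but sonication-sensitive," without implying native folding. Show both treatments, and plot total COX2 separately because its abundance may drop.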